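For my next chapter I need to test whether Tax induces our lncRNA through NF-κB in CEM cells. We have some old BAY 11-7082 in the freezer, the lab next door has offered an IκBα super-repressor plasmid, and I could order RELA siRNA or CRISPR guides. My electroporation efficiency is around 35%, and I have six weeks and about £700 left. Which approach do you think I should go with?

Go with the IκBα super-repressor. It's free, far more specific than BAY, and suits your 35% efficiency, because co-electroporated plasmids mostly enter the same cells.

1. Use week one to sequence the plasmid, confirming the S32A/S36A changes, and make an endotoxin-free prep.
2. In week two, pilot empty vector, Tax, super-repressor, and Tax plus super-repressor. For a standard cuvette of 10 million cells, start with 10 µg of each plasmid and 2 µg of GFP at your usual settings, equalizing total DNA with empty vector. Collect RNA and protein at 24 and 48 hours.
3. In weeks three and four, run three or four independent electroporations at the better time point. Measure the lncRNA, two reference genes, and a known NF-κB target such as TNFAIP3 to confirm the block. Avoid NFKBIA, since your primers may detect the plasmid. Include DNase treatment and no-RT controls, as genomic DNA can swamp a scarce lncRNA.
4. Keep the last two weeks for repeats, sorting GFP-positive cells if untransfected ones are masking the induction.

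Blot for Tax in every condition, since the super-repressor can lower it and mimic the result you're hoping for. The CMV promoter responds to NF-κB, and even with an EF1α vector, blocking NF-κB can destabilize Tax protein in T cells. That effect varies between labs, so check in your pilot. If Tax falls, titrate its plasmid down in unblocked cells, keeping total DNA constant, and compare induction at matched Tax protein. If induction falls just as far, Tax loss alone could explain your result.

For further support, borrow the Tax mutants M22, which is defective for NF-κB, and M47, which is defective for CREB. M22 can be unstable for the same reason, so it needs the same control. Losing induction with both the super-repressor and M22, while keeping it with wild-type and M47 at matched Tax protein, would make a convincing chapter.

RELA siRNA is the fallback if the plasmid fails or you need to implicate p65 specifically, so reserve about £300 and spend the rest on qPCR reagents. CRISPR would leave little time for experiments after validation. I'd use BAY only as supporting evidence, from fresh stock at around 2 to 5 µM for a few hours, because it is toxic and has many other targets. These all need the Tax blot too.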